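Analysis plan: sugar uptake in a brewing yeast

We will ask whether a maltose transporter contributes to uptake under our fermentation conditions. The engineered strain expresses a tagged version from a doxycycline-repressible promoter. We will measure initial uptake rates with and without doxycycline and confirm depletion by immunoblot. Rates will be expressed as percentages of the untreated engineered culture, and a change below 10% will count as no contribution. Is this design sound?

Setting the untreated engineered culture to 100% is customary, but it conceals any uptake defect present in both conditions. A malaria parasite line with a tagged, regulated chimeric channel protein can be impaired even with expression switched on. For this yeast that is only a risk, so the plan will be amended to check it.

The unmodified parent will be grown alongside, with and without doxycycline. All four cultures will be sampled at the same growth phase in at least three independent trials. Uptake will be reported in nmol per minute per mg of dry mass. Each engineered arm will be compared with the parent before the arms are compared with each other. Any effect of doxycycline on the parent will prompt a dose change or a correction.

If the untreated engineered strain matches the parent within our 10% margin, it will serve as the reference. If both arms are equally low, we will report an impaired strain with no detectable further effect of repression. We will leave the cause open and withhold the verdict of "no contribution."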